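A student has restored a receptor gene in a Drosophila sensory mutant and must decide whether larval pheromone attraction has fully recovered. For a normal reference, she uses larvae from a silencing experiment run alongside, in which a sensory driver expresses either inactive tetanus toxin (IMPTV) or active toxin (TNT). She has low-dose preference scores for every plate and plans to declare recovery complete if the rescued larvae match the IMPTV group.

**1. Would that match demonstrate complete recovery?**

No. Although IMPTV cannot cleave synaptobrevin, expressing it can reduce attraction to somewhere between the normal and silenced levels. A partial rescue could then match an impaired reference and look complete.

**2. What should she measure instead?**

She needs larvae that make neither toxin, such as those with UAS-TNT and the driver's empty landing site. She should test them alongside the other genotypes in a matched background, scoring each plate as (stimulus time − control time)/total time. With non-expressing mean B, mutant mean M and rescued mean R, the fraction recovered is (R − M)/(B − M). Substituting a somewhat lower IMPTV mean, I, shrinks the denominator and inflates recovery. Claiming full recovery requires a narrow confidence interval around zero for B − R.

**3. Could her original reference turn out to be adequate?**

Yes, because IMPTV does not always impair behavior. She would need B − I to be small, with a tight interval, for this driver, pheromone and dose. A nonsignificant test is insufficient. Without B, the completeness of the rescue remains unknown.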